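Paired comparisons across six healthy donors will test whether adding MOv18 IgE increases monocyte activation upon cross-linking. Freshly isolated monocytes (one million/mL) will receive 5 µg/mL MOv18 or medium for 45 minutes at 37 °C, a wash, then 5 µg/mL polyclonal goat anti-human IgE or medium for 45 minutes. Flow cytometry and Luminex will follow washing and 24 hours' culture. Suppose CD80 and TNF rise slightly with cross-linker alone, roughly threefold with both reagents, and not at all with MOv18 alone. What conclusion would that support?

Let's follow a monocyte out of the blood. It arrives with donor IgE on some of its FcεRI, and that IgE dissociates slowly enough to survive isolation. Could it leave no room for MOv18? If so, we would wash the MOv18 away, and both reagents together would look like cross-linker alone. Instead we see a threefold rise against a slight one, so enough MOv18 evidently stays bound. The slight response fits cross-linking of the donor's own IgE.

Our cell next meets the goat antibody, then spends a day in culture. Could handling, endotoxin or Fcγ receptor engagement explain its activation? Handling is shared by all arms, MOv18 alone does nothing, and the cross-linker alone does little, so these effects look too small. Signalling begins within minutes of cross-linking, and although the wash removes any early TNF, we collect what the triggered cell makes afterwards while its CD80 rises.

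We can conclude that adding MOv18 IgE increases monocyte activation upon cross-linking, measured by CD80 and TNF, beyond that obtained through endogenous IgE, while MOv18 alone does not raise either marker. The key paired comparison is both reagents against cross-linker alone. Triggering by tumour antigen would be a separate question.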